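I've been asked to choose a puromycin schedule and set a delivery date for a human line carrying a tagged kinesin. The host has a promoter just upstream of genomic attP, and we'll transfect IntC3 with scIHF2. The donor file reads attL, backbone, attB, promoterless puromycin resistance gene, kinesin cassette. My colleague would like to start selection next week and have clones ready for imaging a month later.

Before choosing doses, I need to know whether targeted cells will be resistant. This design assumes entry through attB, but IntC3 favors attL and keeps the backbone. Opening the circle there gives me promoter, attP, backbone, attB, resistance gene, kinesin, attL. The marker ends up far from its promoter, so puromycin could kill my integrants. I'll ask to delete attL or add an independently driven marker before promising dates. If attL stays, I'll test junctions for attL, attB and backbone-free insertion together, since the preference has had little testing across loci.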